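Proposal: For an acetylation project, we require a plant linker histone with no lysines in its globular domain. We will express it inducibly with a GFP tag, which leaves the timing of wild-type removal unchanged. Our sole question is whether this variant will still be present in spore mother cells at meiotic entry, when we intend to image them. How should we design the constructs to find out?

Review: The tag need not concern us, since the tagged wild type clears normally.

Replacing many residues together does resemble a risky mapping strategy. One change can conceal another, so a lysine-to-arginine block may vanish on time while containing a substitution that would stabilize the protein alone. That misleads anyone who uses the block to rule out individual sites.

You are making no such inference. The fully substituted protein is the thing you need to know about. Masking may well occur in it, but if it is absent at meiotic entry, it is unavailable for imaging whatever the reason. Single mutants could not change that answer.

Replace all the globular lysines with arginine in one construct and verify the sequence. Induce it alongside wild type, and score stage-matched cells for signal in several independent lines.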